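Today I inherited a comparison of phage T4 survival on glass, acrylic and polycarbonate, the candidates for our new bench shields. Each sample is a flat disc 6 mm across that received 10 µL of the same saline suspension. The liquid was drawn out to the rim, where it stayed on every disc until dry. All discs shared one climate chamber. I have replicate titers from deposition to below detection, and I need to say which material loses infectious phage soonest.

These materials wet differently, so my first question is how much surface the phage ended up on. Free drops would spread on clean glass and stay more compact on the plastics. That would put more infectious units on each wetted square millimeter of plastic, which could lengthen survival through geometry alone.

But this liquid covered every disc to the rim throughout drying. Each deposit therefore occupies π × 3², or about 28 mm², with the same dose and volume. Starting densities are equal, and the ordinary comparison is sound without new dilutions or corrections.

I will check that initial recoveries are comparable, then fit log titer against log time for each material, allowing curvature and dropping time zero. I will read off when each fit reaches the same detection limit and calculate confidence intervals for those times and their differences. The earliest crossing gives my answer, provided the uncertainty allows a ranking. I will state that it applies to clean surfaces and saline deposits at our chamber's temperature and humidity.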